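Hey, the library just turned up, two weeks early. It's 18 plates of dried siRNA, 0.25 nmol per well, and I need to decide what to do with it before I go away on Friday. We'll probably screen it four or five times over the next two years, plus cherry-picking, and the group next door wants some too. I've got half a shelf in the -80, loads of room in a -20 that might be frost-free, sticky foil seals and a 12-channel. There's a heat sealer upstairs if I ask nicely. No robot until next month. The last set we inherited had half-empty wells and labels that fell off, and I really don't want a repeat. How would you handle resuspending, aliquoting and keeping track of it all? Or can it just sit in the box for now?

It can wait, and I'd leave it dry until the robot is available, since dried siRNA is the most stable form. Before Friday, check the seals, save the plate maps, and bag the unopened plates with desiccant in the -80. Avoid the -20 unless you confirm it isn't frost-free, because warming cycles encourage evaporation once the library is in solution.

When you're back:

1. Warm the plates in their bags and spin before opening.
2. Add 25 µl of RNase-free siRNA buffer or water, as the supplier specifies, for 10 µM. Shake for 30 to 60 minutes and spin again.
3. Split into low-volume polypropylene plates: 10 µl stays as the cherry-picking master, 5 µl goes next door, and 10 µl is diluted to 1 µM for five single-use 20 µl copies. That's 108 plates for you, so measure the shelf. If the originals are 96-well, consolidating copies into 384-well plates saves considerable space. Otherwise, one working copy will tolerate five thaws.
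4. Borrow the heat sealer and use peelable foil rated for -80. Poor sealing probably caused those half-empty wells.
5. Apply printed cryogenic labels to dry, room-temperature plates, and write the ID on the skirt too.
6. Keep one shared spreadsheet of plate, well, gene, siRNA ID, concentration, remaining volume, thaws and location.

If the robot is delayed, the 12-channel with filter tips is fine for a few plates per session. Either way, rehearse with dye first and check A1 orientation at every transfer.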